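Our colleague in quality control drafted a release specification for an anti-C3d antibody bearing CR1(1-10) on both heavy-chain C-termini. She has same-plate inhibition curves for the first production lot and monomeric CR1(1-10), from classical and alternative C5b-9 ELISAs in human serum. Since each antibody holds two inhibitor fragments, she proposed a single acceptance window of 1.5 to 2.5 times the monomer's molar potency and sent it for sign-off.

Split the specification by pathway. Calculate R = IC50(monomer) / IC50(fusion) in moles of intact protein, expecting about 6-12 for the alternative pathway and two for the classical. The extra gain probably comes from both CR1 units gripping clustered C3b, which domain counting misses. Her window could therefore reject intact lots and release clipped ones. Use provisional limits of about 4-15 and 1-3, respectively, until repeated runs of verified lots replace these judgments. An alternative-pathway R near two warrants a clipping check even if the classical assay passes.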